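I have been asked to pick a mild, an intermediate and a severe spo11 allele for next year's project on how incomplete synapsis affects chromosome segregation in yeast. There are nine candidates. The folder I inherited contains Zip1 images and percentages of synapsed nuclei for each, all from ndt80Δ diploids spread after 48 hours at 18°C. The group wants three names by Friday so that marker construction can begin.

The segregation work will use cells that divide, so I need to know how much synapsis each allele manages in an ordinary prophase. This folder tells me what they manage with extra time. Under long, cold arrest, an allele that rarely synapses can show synaptonemal complex in most nuclei, probably because weak Spo11 keeps cutting. Others hardly improve. My "mild" pick could really be severe, and no shared correction factor would fix that.

The choice will have to wait for new spreads:

1. I will use isogenic homozygous diploids with intact NDT80, at the temperature planned for the project.
2. I will sample each through meiosis to locate its peak of Red1 staining and synapsis.
3. At that peak, I will select at least 100 nuclei by Red1, which marks prophase, and then examine Zip1. Zero or one line means none, two or more means partial, and lines throughout means full.
4. I will calculate (partial + full) / Red1-positive nuclei.

I will nominate three alleles whose order survives at adjacent times and roughly agrees with crossing over in unarrested cells.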